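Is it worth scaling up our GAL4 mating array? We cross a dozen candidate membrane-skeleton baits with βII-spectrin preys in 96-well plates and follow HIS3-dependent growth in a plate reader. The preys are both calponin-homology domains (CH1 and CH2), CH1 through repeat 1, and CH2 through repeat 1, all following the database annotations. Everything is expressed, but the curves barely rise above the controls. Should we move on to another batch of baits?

Add one prey first. Your three constructs all contain the first helix of CH2, which can suppress binding to this part of β-spectrin even after CH1 is gone. They could all be failing for the same reason, and changing the reporter system or reading growth in liquid does not remove that helix.

Start the new prey inside CH2, just past its first helix, and continue through the linker and repeat 1. In mouse βII-spectrin, that means residues 185–411. Put 169–411 in the neighbouring wells as the helix-containing match, and keep your longest prey for partners that need CH1.

Run each cross over a range of 3-aminotriazole from 0 to 200 mM, including 1, 2, 5 and 10 mM. That range comes from LexA work, so calibrate it against your own empty-vector wells. Look for baits that tolerate much more inhibitor once the helix is removed.

A cut domain can be sticky, so challenge any hits with bait point mutants and similarly truncated paralogues. Some of your candidates may, of course, be true negatives.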